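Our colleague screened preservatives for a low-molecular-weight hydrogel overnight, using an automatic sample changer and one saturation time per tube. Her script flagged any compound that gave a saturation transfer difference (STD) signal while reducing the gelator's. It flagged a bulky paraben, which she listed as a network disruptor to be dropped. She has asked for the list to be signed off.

**Review:** The rejection is premature. Reduced gelator STD occurs in firmer, unaltered and weaker gels, because fibres lack a fixed set of sites. The paraben could be co-assembling, regardless of its bulk or exchange.

Compare it with a control at equal gelator concentration. Obtain the solid fraction, 1 − dissolved/total, from quantitative proton NMR, and examine wet samples by carbon-13 cross-polarisation magic angle spinning. Broad paraben peaks plus increased solid gelator suggest reinforcement, whereas extra dissolved gelator suggests weakening. Measure the modulus before discarding anything.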